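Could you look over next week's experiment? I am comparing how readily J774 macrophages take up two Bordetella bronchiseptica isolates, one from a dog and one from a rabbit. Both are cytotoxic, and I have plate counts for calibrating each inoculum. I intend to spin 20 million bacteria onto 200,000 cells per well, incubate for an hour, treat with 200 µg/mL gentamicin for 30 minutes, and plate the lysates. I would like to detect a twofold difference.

Change the antibiotic dose first. Your wells may yield only 2,000 intracellular bacteria, or 0.01% of input. Even a 99.9% kill would leave 20,000 outside, and those that cling through washing could bury a twofold difference.

1. Plan on 1 mg/mL gentamicin, which is 20 µL of 50 mg/mL stock per final mL. This value has not been established across isolates, so verify it for both.
2. Incubate 20 million bacteria in cell-free assay medium with 0.25, 0.5, 1 or 2 mg/mL for 30 minutes at 37 °C. Wash away the drug and plate each entire sample. Adopt the lowest concentration that consistently leaves both isolates without colonies.
3. Infect for your hour with no spin. Centrifugation speeds necrosis, which exposes engulfed bacteria to the drug.
4. After the antibiotic, assay the medium for lactate dehydrogenase. If it exceeds the uninfected level, shorten the infection or add fewer bacteria.
5. Wash, lyse in 0.5% Triton X-100, and plate. Report 100 × recovered count / input count.

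Confirm any difference with microscopy that separates internal from attached bacteria.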